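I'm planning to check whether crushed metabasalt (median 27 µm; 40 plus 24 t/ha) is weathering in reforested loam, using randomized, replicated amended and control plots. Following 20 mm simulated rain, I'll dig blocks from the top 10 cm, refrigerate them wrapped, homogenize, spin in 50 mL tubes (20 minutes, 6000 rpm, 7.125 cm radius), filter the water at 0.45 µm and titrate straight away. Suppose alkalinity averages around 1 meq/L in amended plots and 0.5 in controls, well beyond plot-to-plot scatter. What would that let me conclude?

I start from the chemistry: rock dissolving in carbonic acid releases base cations and bicarbonate, so extra pore-water alkalinity is the signal I would expect. With randomized plots handled identically, I can attribute the additional 0.5 meq/L to the amendment.

I do wonder whether spinning could grind the grains and create that signal. At 6000 rpm and 7.125 cm, I get about 2,900g, which puts roughly 1 to 2 MPa on the bottom of a few centimetres of wet soil. Grain contacts concentrate stress, but the minerals' strength is on the order of 100 MPa or more, and the soil simply compacts without sustained grinding. These grains have already been milled, so any new surface would be a tiny addition, reacting for only 20 minutes. I can dismiss that.

Dissolution could also continue during refrigeration. However, cold slows silicate reactions, and a short hold is small beside the time the rock has spent in moist field soil. Prompt extraction should keep this minor, and any carbon dioxide lost during handling leaves alkalinity unchanged unless minerals precipitate.

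I also ask which minerals are dissolving, since metabasalt can contain calcite. The 64 t/ha makes up roughly 5% of the top 10 cm by mass. At about 0.3 L of water per kilogram of soil, the excess corresponds to only some 8 mg of calcite per 50 g of rock, so even a trace could contribute appreciably. That would still be weathering of the applied rock, but it limits what I can say about its silicates.

I would conclude that the metabasalt is weathering in the field and has roughly doubled topsoil pore-water alkalinity under these sampling conditions. The result alone would not give a weathering rate or the amount of carbon dioxide removed. For those, I would need the rock's carbonate content, cation and silicon measurements, and drainage fluxes.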